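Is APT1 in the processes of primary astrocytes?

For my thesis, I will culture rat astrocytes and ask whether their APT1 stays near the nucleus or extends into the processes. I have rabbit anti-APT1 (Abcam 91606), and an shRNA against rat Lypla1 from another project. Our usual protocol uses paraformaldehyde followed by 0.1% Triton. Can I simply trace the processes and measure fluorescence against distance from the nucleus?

First make sure that the fluorescence you trace is APT1. In cultured human lines, a Triton protocol can fail to detect the endogenous protein, while retrieval with SDS and heat brings out staining that is mostly mitochondrial. Labs report differing outcomes, and this is not established for primary cells, so test it in your astrocytes. Otherwise you could read a dark process as one that lacks APT1.

1. Plate control and shRNA-treated cells, with enough of each for two preparations.
2. Fix at 37°C with 3% paraformaldehyde for 20 minutes. Rinse three times with PBS, quench with 50 mM ammonium chloride for 10 minutes, and rinse three times again.
3. Permeabilize half with your 0.1% Triton for 5 minutes.
4. Soak the rest for 30 minutes in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA. I would start at room temperature. Then give that plate 5 minutes at 95°C, making sure the coverslips stay covered.
5. Rinse three times and leave overnight in 0.5% BSA in PBS.
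6. Stain with anti-APT1 at 1:500 and mouse anti-TOM20 for 30 minutes at room temperature, then rinse three times. Do the same with the secondaries.

Now see which signal the shRNA abolishes. If the Triton signal goes, your usual protocol is fine. If only the retrieved signal goes, move to retrieval. Two specific but different patterns call for fractionation. If nothing goes, blot to confirm that APT1 is expressed and knocked down, and then try a second antibody.

Don't choose whichever preparation looks most like APT1-mCitrine, since the Golgi and plasma membrane pattern of that fusion in human cells comes from its tag. Choose by the knockdown, then plot both APT1 and TOM20 intensity along each process.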